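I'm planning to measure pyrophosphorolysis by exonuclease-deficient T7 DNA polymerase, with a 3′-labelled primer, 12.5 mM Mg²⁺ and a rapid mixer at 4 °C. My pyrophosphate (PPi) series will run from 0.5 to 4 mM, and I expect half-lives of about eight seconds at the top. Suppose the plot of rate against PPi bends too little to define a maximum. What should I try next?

Your series ends near a ceiling that applies at equilibrium, but your measurement takes only seconds. A solution can hold more than its stable load until solid has had time to form, so the useful question is which process finishes first.

PPi with magnesium is soluble to roughly 5 mM, but precipitation takes about 30 seconds. Your half-lives should shorten to five or six seconds at 8–12 mM, so most of the reaction fits inside that delay. Repeating the low points would still leave the maximum resting on a long extrapolation.

Add points at 6, 8, 10 and 12 mM. Load PPi with the enzyme–DNA, without metal, after confirming that it doesn't bind under those conditions. Put Mg²⁺ and 20 µM of the matching unlabelled dNTP in the other syringe. Time the clouding in your buffer, and sample within about 20 seconds.

Then fit the measured rates directly to a hyperbola. Don't scale them by calculated metal occupancy, even with PPi nearly equal to total Mg²⁺. They stay hyperbolic in this system, probably because slow nucleotide release masks moderately slower chemistry.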